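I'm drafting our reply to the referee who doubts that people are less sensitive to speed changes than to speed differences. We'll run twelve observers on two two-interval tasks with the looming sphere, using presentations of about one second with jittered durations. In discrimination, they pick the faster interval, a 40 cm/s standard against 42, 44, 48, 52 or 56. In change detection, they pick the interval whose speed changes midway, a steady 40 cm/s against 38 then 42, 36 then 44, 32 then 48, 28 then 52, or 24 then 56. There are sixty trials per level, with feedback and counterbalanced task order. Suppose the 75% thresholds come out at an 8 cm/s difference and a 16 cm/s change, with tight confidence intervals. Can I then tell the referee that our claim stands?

The change threshold would be twice the difference threshold, and tight intervals would make sampling noise an unlikely explanation. Both tasks use two intervals, so criterion differences aren't much of a worry. Feedback and counterbalancing address practice, and jitter weakens distance travelled as a cue.

But do the two numbers measure comparable things? At the discrimination threshold, observers compare 48 with 40. At the change threshold, they compare 32 then 48 with a steady 40. In both cases the speed departs from the standard by 8 cm/s. Someone who simply chose the interval that ended faster could produce roughly these thresholds without registering a change at all.

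Perhaps using both halves ought to make the change easier, leaving a real deficit to explain. I'll assume each half second gives an independent speed estimate with noise s. In discrimination, averaging the halves and comparing intervals gives noise s, so sensitivity is the difference divided by s. In change detection, subtracting the halves and comparing intervals gives noise 2s, so sensitivity is the change divided by 2s. That observer has no special difficulty with changes, yet needs exactly 16 cm/s to match performance at 8. Real noise may be correlated across halves, which would alter the prediction, but this design doesn't measure that.

So I'm confident I can't tell the referee that the claim stands on this result. It may be true, but a factor of two is also what equal sensitivity can produce with these stimuli. I'll add a matched condition that presents the same half-second segments, such as 32 and 48 against 40 and 40, separated by a brief blank so that they are seen as distinct speeds, with the same choice of which interval contains unequal speeds. I'll maintain the claim only if thresholds are reliably higher when the segments join continuously.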